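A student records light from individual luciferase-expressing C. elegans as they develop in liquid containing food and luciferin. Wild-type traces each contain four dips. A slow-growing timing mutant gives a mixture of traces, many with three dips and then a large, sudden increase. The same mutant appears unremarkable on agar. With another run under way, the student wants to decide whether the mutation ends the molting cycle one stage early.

These traces arise because feeding worms take in luciferin and molting worms do not, so an ordinary molt appears as a dip. Bursting through the vulva increases the light, but an increase can also accompany a molt in which the pharyngeal cuticle stays stuck.

**Question 1. Do three dips show that molting ended early?**

No, because the increase may occupy the place of a fourth. First separate normal dips, clean stops, rises that replace dips, rises after finished dips, and partial dips. A replacing rise suggests failed shedding, a rise after the last molt may be bursting, and a partial dip may be an abnormal molt. Number events within each trace, as a delayed third molt can fall near the control's fourth.

**Question 2. Which animals should the student examine, and for what?**

The student needs the very animals that were recorded, because shedding can fail in liquid while succeeding on agar. Halt the run after the increases, collect worms by well, and include mutants with ordinary traces. View both head and vulva with differential interference contrast optics. Failed shedding leaves old cuticle anchored through the mouth plug and may partly pull out the pharynx. Bursting pushes tissue through the vulva. Late-stage embryos inside the worm argue against immediate death, though starvation can cause retention without a primary vulval defect. Inspection is necessary because the trace interpretation comes only from endpoint images of lin-28; lin-46 animals, and the reason for the brightness is unknown.

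**Question 3. How should each finding be reported?**

Confirmed shedding failure after three dips means four molts attempted and three completed, so the program did not end early. Give both counts and the culture conditions. True bursting yields only a minimum count. In that case, prevent vulva formation with cdk-1 RNAi, run an empty-vector control, and check for additional molts.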